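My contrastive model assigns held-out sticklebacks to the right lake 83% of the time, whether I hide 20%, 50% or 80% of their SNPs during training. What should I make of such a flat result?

The masking rate isn't your limit, but relying on masking alone may be. Even at 80%, every visible call is exact, which may let the network match views by individual fingerprint without learning lake structure. Try allele flipping as the main augmentation: for each view, draw a rate uniformly between 0 and 0.99, and with that probability change each 0 or 2 to 1, and each 1 to 0 or 2 equally. Mask afterward. The gain is uncertain if your lakes overlap genetically, so compare with masking alone over three seeds. I'd also check three things, in this order:

- Run PCA followed by LDA or nearest neighbours on the same split. A score near 83% suggests a limit in the data, while a clearly higher one points to your training or readout.
- See which fish are wrong. If errors cluster among connected or recently separated lakes, consider pooling those lakes. If they track missingness or small sample sizes, filter or rebalance. Check the labels of fish confidently assigned to a distant lake.
- Confirm that the setting takes effect, especially if predictions are exactly identical. Count the masked calls in a batch, check that the two views differ, and make sure each run loads its own checkpoint. Also score an untrained encoder, since random projections can preserve population structure surprisingly well.

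Small effects could simply be invisible: with 200 test fish, the 95% interval on that accuracy is about five points either way.

If the baseline matches, masking works and flipping adds nothing, keep 50% and report the result as robust across that range. Further tuning of the masking rate is unlikely to repay the effort.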